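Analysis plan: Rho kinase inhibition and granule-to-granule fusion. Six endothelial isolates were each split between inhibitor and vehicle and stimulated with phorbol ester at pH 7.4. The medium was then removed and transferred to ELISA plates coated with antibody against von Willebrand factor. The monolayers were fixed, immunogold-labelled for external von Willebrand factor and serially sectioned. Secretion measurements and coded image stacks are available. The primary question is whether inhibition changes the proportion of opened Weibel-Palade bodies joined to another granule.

The primary analysis will be a paired comparison. Separate antibody-free arms are needed when anti-VWF antibody bathes secreting cells, because cargo trapping can combine with slowed release to raise cumulative fusion. Here, antibodies contacted only harvested medium and fixed monolayers, so both existing arms already qualify.

We will calculate the fraction of fused granules in clear membrane contact with another granule, and report the mean inhibitor-minus-vehicle difference across isolates with its 95% confidence interval. This will be interpreted as the inhibitor's effect, with contact serving as a proxy for fusion.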